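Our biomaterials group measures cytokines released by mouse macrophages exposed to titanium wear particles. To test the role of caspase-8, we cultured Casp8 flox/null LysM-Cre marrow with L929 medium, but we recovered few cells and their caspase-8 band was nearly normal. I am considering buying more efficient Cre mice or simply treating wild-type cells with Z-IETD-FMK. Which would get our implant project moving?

I would first try making deletion slower. Your Cre may already be removing the lone working allele while progenitors still require it. Those cells would die, and the band would come from survivors that never recombined. An earlier driver could worsen that, while Z-IETD-FMK does not reliably mimic genetic loss.

1. Produce flox/flox LysM-Cre animals, so that complete loss takes two excisions. Use their Cre-negative littermates for comparison.
2. Differentiate the marrow with recombinant M-CSF at 100 ng/mL, roughly five times the usual amount, in place of L929 medium.
3. Keep RIPK1 and RIPK3 active, because blocking them could erase the inflammatory difference you want to measure.
4. Count and replate on day 6, saving cells for PCR, immunoblot and macrophage markers.
5. Add particles on day 7, and measure cytokines and LDH alongside particle-free wells.

The timing account is a hypothesis, and other groups have had uneven success, so establish deletion in a small batch. If it stays poor, consider Mlkl- or Ripk3-deficient donors with matched controls, accepting that particle responses may change.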